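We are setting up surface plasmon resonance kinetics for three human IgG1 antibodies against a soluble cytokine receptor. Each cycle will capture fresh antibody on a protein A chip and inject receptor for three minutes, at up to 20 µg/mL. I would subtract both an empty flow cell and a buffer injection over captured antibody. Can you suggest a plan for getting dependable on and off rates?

A capture sensorgram is the sum of antigen arriving and antibody leaving. Subtracting a buffer cycle removes the second contribution only if antibody leaves equally fast with and without antigen. In biolayer interferometry, certain IgG1 antibodies come off protein A faster once antigen binds, leaving an undercorrected curve whose flat portion resembles equilibrium. That is known on the Octet RED384, so on your chip it is a reason to check.

Three minutes could conceal such a loss. At matched capture levels, expose each antibody to 20 µg/mL receptor, to an unrelated protein and to buffer, and also pass receptor over an unrelated antibody. Aim for two hours of contact, as you would on protein A biosensors, using low flow or repeated injections as your instrument allows.

Overlay the raw responses. Flag an antibody when only its receptor run falls faster than its buffer run. A response that sinks beneath the buffer run confirms release.

Amine-couple flagged antibodies and make sure the downturn vanishes, since coupling alone does not promise better constants. Run the remainder with the double referencing you proposed.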